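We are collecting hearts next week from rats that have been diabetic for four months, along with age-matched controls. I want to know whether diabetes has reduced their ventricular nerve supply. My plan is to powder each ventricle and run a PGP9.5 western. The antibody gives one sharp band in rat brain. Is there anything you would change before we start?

Fix a midventricular slice from every rat before you powder anything. PGP9.5, also called UCHL1, is made by heart muscle as well as nerves. In healthy mice, muscle supplies around three quarters of it, so losing half the nerves would dim the band by only about an eighth. A brain control cannot tell you which cardiac cells made the protein.

Stain the slices for PGP9.5, cardiac troponin T and tyrosine hydroxylase. Match wall region, depth and orientation, and set thresholds against the muscle staining in diabetic and control hearts alike. Measure only fiber-shaped profiles outside myocytes, because whole-field brightness brings the muscle signal back in.

For each rat, average fiber area divided by myocardial area, then divide by the control mean. Confirm that tyrosine hydroxylase supports the result, and report myocyte size, since it affects density.

The mouse estimate is thinly supported and may differ in rats, where denervated tissue would let you check it. Label any western you run as total myocardial UCHL1.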